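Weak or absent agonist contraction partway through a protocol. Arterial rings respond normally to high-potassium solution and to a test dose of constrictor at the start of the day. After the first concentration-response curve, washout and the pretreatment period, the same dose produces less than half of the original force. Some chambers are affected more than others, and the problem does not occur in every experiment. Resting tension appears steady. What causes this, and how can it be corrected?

The likeliest cause is receptor desensitization or incomplete washout after the first curve. To narrow it down, repeat the high-potassium challenge in an affected ring. A preserved response points to the first three causes below, while a reduced one points to the last, or to a pretreatment that blocks contraction generally.

1. High agonist concentrations desensitize receptors, and residual relaxant suppresses tone. Stop the first curve as soon as it plateaus, then wash at least four times over 30 to 45 minutes.
2. The pretreatment or its solvent may inhibit contraction. Compare untreated, vehicle and treated rings, keeping DMSO or ethanol near 0.1% or below. If the fault follows a chamber, clean it with ethanol and rinse well, since lipophilic drugs carry over.
3. The agonist may have degraded, particularly if it is noradrenaline. Try a fresh dilution, kept cold and dark.
4. Bath conditions or the tissue may have deteriorated. Check each chamber for steady gassing, 37 °C and pH 7.4, and replace the buffer every 15 to 20 minutes, re-adding any pretreatment.

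Include an untreated time control in the next run. If it still fades after longer washes, use one curve per ring with treatments in parallel, or switch constrictor, for example to U46619. Match precontraction between groups before comparing relaxations, because weak tone exaggerates them.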